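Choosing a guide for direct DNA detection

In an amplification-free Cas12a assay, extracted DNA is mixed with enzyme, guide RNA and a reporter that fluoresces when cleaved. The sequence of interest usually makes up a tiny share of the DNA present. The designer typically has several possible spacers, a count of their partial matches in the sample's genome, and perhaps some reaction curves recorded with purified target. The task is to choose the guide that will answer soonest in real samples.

Picking the spacer with the fewest matches can deliver one of the slowest guides. Sites bearing both a PAM and a matching seed do detain the enzyme, but guides facing equal numbers of these decoys differ severalfold in how much they are delayed. Time spent per decoy also matters, and GC-rich partial hybrids probably last longer.

Begin instead with the seed, the eight PAM-proximal spacer bases as they read in the guide. Work out its purine, GC and uracil fractions. Look first for about five or more purines and then for low GC, supplied mainly by adenine. Pyrimidine-rich seeds fare poorly, and uracil-rich ones tend to fare worst. Consult decoy counts afterward, particularly for abundant repeats.

Assay the shortlist in triplicate, with and without background at its working concentration. Subtract no-target controls and read the time to half-plateau. The ratio of half-times, with background over without, measures robustness. For speed, choose the shortest half-time with background.

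This check matters because the rules have exceptions and are established only for AsCas12a with nanomolar target in random DNA.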